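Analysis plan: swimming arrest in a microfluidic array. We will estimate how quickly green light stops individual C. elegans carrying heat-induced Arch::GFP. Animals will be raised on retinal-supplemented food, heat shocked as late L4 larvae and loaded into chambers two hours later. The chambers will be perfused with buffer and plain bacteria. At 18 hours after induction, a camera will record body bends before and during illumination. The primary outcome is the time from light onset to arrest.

The perfusate contains no retinal, so supplementation ends at hour two, before much Arch exists. Free retinal apparently becomes inadequate within about 6 hours, whereas Arch takes about 12 to reach full effect. We would expect almost no arrests to time, however fluorescent the animals were.

We will therefore amend the schedule. Worms will recover in darkness at 20°C on bacteria containing 500 µM retinal, enter the chambers at 24 hours and be recorded promptly. Loaded Arch stays functional for at least a day, so plain perfusate is then acceptable.

Each animal's record will include its induction, withdrawal and recording times. Arrest times will be estimated from animals fed through hour 24, alongside the fraction that never stop. Continuously supplemented and never-supplemented worms will serve as references. Fluorescent nonresponders will be recovered, fed retinal for 3 hours and retested, with rescue taken to indicate missing cofactor.

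The evidence for these intervals is thin and indirect. We will confirm them in the device and pilot any earlier loading time separately.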